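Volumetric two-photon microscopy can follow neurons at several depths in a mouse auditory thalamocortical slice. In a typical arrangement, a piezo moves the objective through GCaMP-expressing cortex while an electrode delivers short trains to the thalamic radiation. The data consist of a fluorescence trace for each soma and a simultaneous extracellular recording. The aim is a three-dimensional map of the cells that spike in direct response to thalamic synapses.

Keep the stimulus strong, and acquire the map in high-divalent artificial cerebrospinal fluid (ACSF). Volume scanning cannot separate direct spikes from those in UP states, the network's recurrent bursts. Because these bursts often ignite at lower currents than short-latency spikes require, weakening the stimulus sacrifices the cells being sought.

First find a current at which four pulses at 40 Hz consistently produce sustained layer 5 multiunit firing in normal ACSF. Then perfuse phosphate-free, sulfate-free ACSF containing about 4 mM CaCl₂ and 4.2 mM MgCl₂. Accept that current only if the bursts vanish and the early field potential is preserved. If bursting continues, try less current in both solutions. Average nine or more trials without bursts, then check recovery on washout.

Slow scanning and raised spike thresholds can both hide responders, and surviving responses need not be monosynaptic. Check sensitivity and spike timing with cell-attached recordings. Support for the threshold ordering is slim, so test it by stepping the current. Normal ACSF may serve if dependable, pulse-locked spikes emerge well before bursts.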